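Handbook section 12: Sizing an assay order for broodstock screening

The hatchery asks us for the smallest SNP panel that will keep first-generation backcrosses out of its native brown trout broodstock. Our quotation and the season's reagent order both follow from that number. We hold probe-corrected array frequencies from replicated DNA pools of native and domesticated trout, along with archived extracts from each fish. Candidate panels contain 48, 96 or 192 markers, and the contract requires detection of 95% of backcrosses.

Pools can exaggerate stock differences even after correction, so simulating from them directly risks ordering too few assays. Withheld pools have the same bias.

1. Genotype some pools' members individually, preferably excluding calibration fish. Compare pooled and individual Fst against one reference, genome-wide and per panel. This reveals inflation that r² conceals.
2. Replace pooled 0 and 1 with 0.025 and 0.975, because rare alleles may read as absent. Refine these limits from the missed alleles' true frequencies.
3. In each pooled stock, redraw every frequency f from Beta(kf, k(1 − f)), with k = 200, until it lands closer to the other stock's value. Unrestricted draws only add noise.
4. Lower k if simulated parental Fst has not fallen by at least that panel's inflation, since optimism may otherwise remain.
5. Simulate backcrosses, repeating with stocks unused in marker choice to address selection bias. Quote the smallest panel that still reaches 95%.

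The shifted frequencies are cautious planning values, supported only by simulation. Check the panel on known crosses where available.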